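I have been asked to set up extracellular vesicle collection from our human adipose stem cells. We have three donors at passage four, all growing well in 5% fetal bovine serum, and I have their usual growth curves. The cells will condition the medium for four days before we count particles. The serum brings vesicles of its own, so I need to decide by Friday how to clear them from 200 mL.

These cells must keep dividing for four days, so what stays in the serum matters as much as what leaves. A 100 kDa ultrafilter would clear the particles but take nearly nine tenths of the protein, including much of the growth factor activity. Growth can then slow, even in 10% serum, while viability looks fine. Polyethylene glycol (PEG) precipitation should clear about as many particles and leave roughly four times as much protein.

I will mix 50 mL of sterile 50% w/v PEG 6000 into my 200 mL, leave it overnight at 4°C, and spin at 1,500 × g for 30 minutes. The supernatant, once sterile-filtered, goes into medium at 5%. That equals 4% original serum, which I will match in an untreated control.

The evidence behind this recipe is thin, so I will compare each donor's cell numbers in both media through day four. I will also process cell-free medium alongside the harvests and subtract its particle count. Up to 0.5% PEG remains, with unknown effects on the vesicles, so later functional assays need both that blank and a PEG-only control.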